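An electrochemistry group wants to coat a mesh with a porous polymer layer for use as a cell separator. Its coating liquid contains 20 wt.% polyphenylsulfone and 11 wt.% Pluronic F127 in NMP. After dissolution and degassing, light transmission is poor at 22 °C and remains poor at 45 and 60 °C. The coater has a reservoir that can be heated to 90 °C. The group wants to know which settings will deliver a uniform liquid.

**Would running the reservoir at 90 °C help?**

No. Heating favors separation, and this formulation is two-phase from 20 °C to NMP's boiling point.

**How can the group clarify it?**

They should cool it, sealed, to around −16 °C, then let it regain room temperature unaided. The required hold is uncertain, so they can try overnight and recheck transmission.

**Why must coating follow promptly, with the heater off?**

The liquid is metastable. It stays clear only because the phases are slow to form again, and waiting or warming risks bringing the cloudiness back.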